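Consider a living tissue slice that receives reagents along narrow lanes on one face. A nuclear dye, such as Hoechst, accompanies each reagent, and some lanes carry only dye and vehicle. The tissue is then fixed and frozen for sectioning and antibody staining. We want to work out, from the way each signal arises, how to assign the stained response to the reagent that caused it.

Begin with the dye. During delivery it labels nuclei near each lane, so its position records exposure. It is not covalently attached, however, and although the pattern can survive washing, fixation and cryosectioning, Hoechst or SYTOX Green can spread to every nucleus once a section is wetted. Residual dye probably reaches cells that are now all permeable. That mechanism is untested and the rate unknown, so compare a spare section dry and wet.

The antibody signal, in contrast, requires liquid. Producing the second signal can therefore erase the first, even without DAPI, and a preliminary image in buffer carries the same risk. It follows that we need two images, and that the dye image must be taken dry. A covalently fixed label should escape this constraint.

The procedure follows from that order.

1. Because the map needs an independent check, photograph the intact slice if possible. Cut serial sections perpendicular to the lanes.
2. Because condensation is water, warm the slides in a sealed container with desiccant, then air-dry them in darkness.
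3. Record the dye and outline of each whole section with no buffer, mountant or coverslip. Verify the labeled surface, and match the bands to the photograph and lane spacing.
4. With the map saved, immunostain that section, or its neighbor if necessary. A counterstain is now harmless.
5. Because the response is the unknown, register the images only by landmarks such as edges and holes.
6. Transfer lane centers from the dry image and draw strips of equal width and depth, much wider than the registration error. Calculate response = stained area / tissue area, and compare reagent with vehicle.

Finally, reagents also move sideways in living tissue, so the gaps may be exposed. Set lane spacing from the reach of the response to the highest dose in an isolated lane.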